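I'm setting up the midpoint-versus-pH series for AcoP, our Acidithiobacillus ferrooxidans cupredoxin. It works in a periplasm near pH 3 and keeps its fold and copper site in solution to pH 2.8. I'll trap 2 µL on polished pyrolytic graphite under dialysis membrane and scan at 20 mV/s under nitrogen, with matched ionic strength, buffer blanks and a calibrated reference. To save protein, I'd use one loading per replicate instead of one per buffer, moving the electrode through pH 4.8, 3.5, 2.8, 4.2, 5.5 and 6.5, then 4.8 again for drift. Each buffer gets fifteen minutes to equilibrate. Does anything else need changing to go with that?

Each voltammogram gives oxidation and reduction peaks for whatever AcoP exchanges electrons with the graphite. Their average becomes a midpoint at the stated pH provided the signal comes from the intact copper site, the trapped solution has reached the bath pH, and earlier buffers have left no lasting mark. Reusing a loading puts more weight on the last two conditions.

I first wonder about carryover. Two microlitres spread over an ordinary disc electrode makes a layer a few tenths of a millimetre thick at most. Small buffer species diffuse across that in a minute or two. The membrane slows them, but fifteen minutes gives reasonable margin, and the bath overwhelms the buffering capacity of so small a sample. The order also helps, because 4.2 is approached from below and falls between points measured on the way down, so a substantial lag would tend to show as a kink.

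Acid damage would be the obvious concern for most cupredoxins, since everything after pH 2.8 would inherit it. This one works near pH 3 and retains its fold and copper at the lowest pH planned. That evidence concerns dissolved protein, however, and mine must touch graphite to give a signal. Could it be less tolerant there, as acid raises its positive charge and alters its contact with the surface? With 3.5 and 2.8 placed second and third, nearly the whole series rests on the answer, and a final drift check could only report the loss.

The doubt needs a measurement to resolve it. Limited experimental evidence indicates that a cupredoxin that survives acid in solution can become almost silent on graphite near pH 3.5 and stay so on returning to 4.8. Another protein may keep its wave, and the mechanism is unproven.

I would share one 2 µL loading per replicate across only the milder buffers, in the order 4.8, 5.5, 6.5, 4.2 and 4.8, at fifteen minutes each. A separate loading would go through 4.8, 3.5 and 4.8, with its recovered peak area compared against one given identical swaps at constant pH. Only if the wave survives and recovers would I report a midpoint at 3.5 and try 2.8 on fresh protein.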